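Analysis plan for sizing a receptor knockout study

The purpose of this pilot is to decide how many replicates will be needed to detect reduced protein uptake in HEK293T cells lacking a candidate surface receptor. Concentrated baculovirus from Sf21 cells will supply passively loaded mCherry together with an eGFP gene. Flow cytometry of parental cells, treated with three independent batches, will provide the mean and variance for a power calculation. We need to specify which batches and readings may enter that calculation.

Only batches left unfiltered after concentration will be eligible. In this system, a final filtration severely depresses mCherry delivery with little effect on eGFP titre. Admitting batches on titre alone would risk sizing the study around a signal weakened by our own handling.

Each harvest will be clarified (4,000 × g, 10 minutes), filtered while dilute (0.45 µm PVDF) and pelleted (80,000 × g, 90 minutes). The pellet from each 35–38 mL will be resuspended in 1 mL of ice-cold sterile PBS, pH 7.4. All work after the early filtration will be aseptic.

Batches will be applied at equal, non-saturating volumes. We will record protein delivery as median mCherry fluorescence at 6 hours minus that of untreated cells, and gene delivery as eGFP titre at 24 hours. Any proposed change in handling will be judged on both.

The replicate number will be calculated from the mean and variance of the 6-hour mCherry values obtained with the three unfiltered concentrates, and the main study will use stocks prepared identically.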